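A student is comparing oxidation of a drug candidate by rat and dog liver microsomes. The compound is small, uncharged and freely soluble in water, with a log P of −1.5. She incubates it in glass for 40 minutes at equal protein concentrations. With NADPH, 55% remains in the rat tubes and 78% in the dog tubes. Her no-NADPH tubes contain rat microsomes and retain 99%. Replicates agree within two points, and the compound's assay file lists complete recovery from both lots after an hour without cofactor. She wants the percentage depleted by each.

Begin with a balance. Let S be starting parent, B the background loss, and M the NADPH-dependent loss. Treating the losses as approximately additive, a complete incubation leaves S − B − M. A control with background loss C leaves S − C. Subtracting gives:

Control parent − incubation parent = M + (B − C).

The subtraction therefore isolates M when B equals C. For hydrophobic drugs, these terms can differ by tens of percentage points between preparations, even in glass at equal protein. A borrowed control can then show substantial turnover when M is zero.

This compound, however, is highly polar and is fully recovered from both lots without cofactor. Both B and C are essentially zero, so the error term vanishes and the ordinary shared control serves:

Percent depletion = 100 × (control parent − incubation parent) / S.

Rat microsomes give 100 × (99 − 55) / 100 = 44%, and dog microsomes give 100 × (99 − 78) / 100 = 21%. Both values comfortably exceed the scatter. She can report them as NADPH-dependent depletion over 40 minutes.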